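A mouse geneticist would naturally assume that two mutant gene copies make a fair comparison with two normal ones. Yet trimming a gene-regulating protein can increase its abundance, possibly by weakening its restraint on its own production. The extra molecules partly cover for the damage, and the missing piece seems less important than it is.

Whenever amounts differ, a comparison of proteins is also a comparison of doses.

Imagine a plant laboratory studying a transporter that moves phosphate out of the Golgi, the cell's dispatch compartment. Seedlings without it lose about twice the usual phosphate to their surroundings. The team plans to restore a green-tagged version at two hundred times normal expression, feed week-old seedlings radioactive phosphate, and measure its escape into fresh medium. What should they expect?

This plan also alters a protein and its dose together, so quantity may be mistaken for quality. The resemblance to the mice stops there, for excess flatters their damaged protein, whereas here it can discredit a healthy one. A trace of the transporter reaches the cell surface, where it probably lets phosphate out.

The team should expect losses about as large as those without any transporter, or larger, even if growth recovers and most of the green signal sits in the Golgi. To find out whether the tagged protein works, they should use the gene's own promoter in at least two lines, verify expression, and compare release with normal and mutant seedlings. The high-dose plants should be reported separately, as a test of what extra transporter does.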